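It is easy to call a lung cell line slow at transport because nanoparticles take longer to cross it. Yet lines grown in air cover themselves with different depths of liquid, and a deeper layer may delay particles before they reach any cell.

A brain can likewise seem to propagate activity weakly because fewer of its neurons were imaged. With slow imaging frames, small samples pull the estimate down, creating differences between otherwise similar animals. Each comparison risks crediting biology with the effect of an unmatched background quantity.

**Worked case**

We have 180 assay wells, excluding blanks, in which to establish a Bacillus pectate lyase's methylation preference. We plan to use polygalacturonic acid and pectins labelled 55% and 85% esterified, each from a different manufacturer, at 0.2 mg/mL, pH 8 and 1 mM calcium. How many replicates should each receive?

Each level of methylation is represented by one product, so everything else about that product is repeated in every well. The counterpart of liquid depth or neuron count is chain length. Shorter pectins are often associated with faster cleavage, so if the 85% product is fragmented, sixty replicates could give a very precise but false preference for it.

Chain length can predict rate more strongly than methylation, and separating them takes more products. Measure size and methylation for about fifteen, check that the two aren't strongly correlated, and spend 45 wells on triplicates. Fit both properties together, counting each product once.

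Use the other 135 wells for kinetics, since methylation often shifts Km far more than Vmax and a preference at 0.2 mg/mL may disappear higher up. Run three equally long pectins, near 0, 55 and 80% methylation, in triplicate at fifteen concentrations from 0.01 to 2 mg/mL.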